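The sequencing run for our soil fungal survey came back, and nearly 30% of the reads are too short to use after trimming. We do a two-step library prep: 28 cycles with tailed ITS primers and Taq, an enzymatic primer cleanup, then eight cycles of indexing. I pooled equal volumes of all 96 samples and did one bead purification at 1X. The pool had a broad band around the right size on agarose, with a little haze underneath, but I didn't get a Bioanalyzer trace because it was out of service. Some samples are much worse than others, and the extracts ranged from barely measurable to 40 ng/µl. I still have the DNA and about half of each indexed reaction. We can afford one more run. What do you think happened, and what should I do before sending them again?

The short reads are probably primer dimers from your low-input samples, which one 1X cleanup didn't remove. Check that they're mostly primer and adapter and track with low input. If they're real ITS, fix the trimming instead.

1. Run good and bad indexed reactions on 2% agarose.
2. Bead-clean each at 0.8X, testing a few first because lower ratios can lose short ITS variants.
3. Remake dimer-dominated samples with hot-start polymerase, less primer, a blank and beads before indexing, since exonuclease spares dimers. Try a 1:10 template dilution for inhibited extracts.
4. Quantify by fluorescence, pool equimolar amounts and repeat the 0.8X cleanup.
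5. Get a fragment trace from the sequencing facility before committing. If dimers remain, gel-purify a broad size range.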